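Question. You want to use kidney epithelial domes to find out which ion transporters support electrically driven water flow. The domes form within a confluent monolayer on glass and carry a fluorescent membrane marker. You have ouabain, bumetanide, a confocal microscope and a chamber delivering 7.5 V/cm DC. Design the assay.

Model answer. Volume would report transport, but the stimulus also reaches the tissue anchoring each compartment. Whenever a stimulus moves a container's supports, size reflects mechanics as well as flow. Here the field makes the monolayer migrate, probably causing dome rims to fail. Domes then shrink, and we would be testing blockers against an apparent outward flow.

Migration reverses the sign of the response: stalled domes inflate, so the field appears to fill a lumen whichever surface lines it. I would titrate the PI3K inhibitor LY294002 on flat monolayers to near-zero velocity, starting around 25 µM, since 50 µM can reverse migration. After an hour's preincubation, I would keep it in the perfusate and run field and sham, each with and without it. Each blocker would then be judged by whether it reduces inflation, using only domes whose surroundings are measured to be nearly stationary.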